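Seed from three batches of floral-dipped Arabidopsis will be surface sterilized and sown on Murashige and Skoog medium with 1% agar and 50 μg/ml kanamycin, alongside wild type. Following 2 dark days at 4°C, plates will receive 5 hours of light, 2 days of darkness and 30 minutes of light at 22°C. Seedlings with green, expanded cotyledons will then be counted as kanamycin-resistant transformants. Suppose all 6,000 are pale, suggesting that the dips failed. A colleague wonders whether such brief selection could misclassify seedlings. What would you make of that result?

The readout is visible chlorophyll in expanded cotyledons, which requires both functional plastids and time in the light. Kanamycin keeps sensitive seedlings pale by inhibiting plastid translation, but darkness keeps every seedling pale. The first 5 hours of light trigger germination before cotyledons have emerged. After 2 days of darkness, resistant and sensitive seedlings alike will be etiolated, with long hypocotyls and small, closed, yellow cotyledons.

One possible error is that untransformed seedlings green before kanamycin acts. That is unlikely after continuous exposure since imbibition, and it would produce extra green seedlings, so it cannot explain this result.

The opposite error is decisive. Light converts stored protochlorophyllide rapidly, but that pool is small. Accumulating enough chlorophyll to look green, and opening and expanding the cotyledons, takes many hours, with roughly a day needed for clear scoring. Thirty minutes falls far short. At a rough transformation frequency of 0.1 to 1%, these plates could hold 6 to 60 transformants and still look exactly as they would with none. Wild type on kanamycin cannot reveal the problem, because it is expected to be pale either way.

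The 6,000 pale seedlings therefore say nothing about whether the dips worked, and the colleague is right that transformants would be missed. The plates should be kept at 22°C in continuous light for about 24 hours and rescored, with another day or two allowed for doubtful seedlings. Any repeat should include a known resistant line on kanamycin and wild type without antibiotic, both of which must green before scoring begins. Candidates can then be confirmed by true leaves and root growth on selection, or by PCR. Only if the controls green and the dipped progeny remain pale should failed transformation be suspected.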